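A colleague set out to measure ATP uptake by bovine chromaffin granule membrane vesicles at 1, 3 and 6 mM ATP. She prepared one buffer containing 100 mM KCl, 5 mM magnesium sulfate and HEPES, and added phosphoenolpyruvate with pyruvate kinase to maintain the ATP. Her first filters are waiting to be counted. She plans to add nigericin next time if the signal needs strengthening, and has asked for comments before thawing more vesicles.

The buffer is likely to suppress nearly all transport. Uptake essentially disappears at 100 mM chloride, and no single lower concentration will be best for all three conditions, because the optimum moves upward with ATP. Expect it near 5 mM for her lowest ATP level and perhaps 10 to 20 mM for her highest. I recommend the following revision.

1. Replace the regenerating system with creatine phosphate and creatine kinase. Phosphoenolpyruvate halves uptake at only about 20 µM, far below the amounts used for regeneration. Simply omitting regeneration would leave little accumulation.

2. Replace magnesium sulfate with the acetate salt, using 5 mM for 1 mM ATP. About 3 mM sulfate costs half the activity, and phosphate is equally harmful. Count chloride from every stock, including any HCl used to adjust pH.

3. For each ATP concentration, run 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, keeping total salt constant with acetate or gluconate. Subtract paired bafilomycin tubes, since background can approach half the counts.

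4. Identify the three maxima and fit optimal chloride = a + b × [ATP]. Use that line to choose future buffers only between 1 and 6 mM ATP. Any Km obtained in a single buffer belongs to that chloride concentration alone.

5. Record oxonol V responses across the series. Most of the response should persist even where uptake fails, so inadequate potential does not explain the failure. Her proposed nigericin addition would convert the pH gradient into potential without relieving the inhibition.

6. Use nigericin instead in a chloride-free control with potassium acetate. Appreciable uptake there would confirm that chloride regulates transport without being required.

She should trust her own peaks over these approximate values. It is also worth calculating free magnesium for each condition, since its contribution to the shift has not been ruled out.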